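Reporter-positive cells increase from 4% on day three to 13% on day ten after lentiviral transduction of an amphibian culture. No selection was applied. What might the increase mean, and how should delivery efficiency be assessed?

The rise most likely reflects delayed expression. At amphibian culture temperatures, reverse transcription, integration and reporter accumulation are slow, so day three tends to undercount. The 13% is the better estimate, but it may not be the plateau.

Transduced cells could also be outgrowing the rest, particularly in a mixed culture or with a growth-promoting insert, although division at equal rates would not change the percentage. Rising autofluorescence in ageing cultures is the other possibility.

To assess delivery:

- Run flow cytometry every three to four days until about day 21, gating live single cells against untransduced cultures of the same age. A plateau supports delayed expression, while a continuing climb at steady brightness suggests outgrowth.
- Plot the reporter against an empty neighbouring channel, where autofluorescent cells fall on the diagonal.
- Measure vector copies by qPCR or digital PCR after two or three passages, which dilute plasmid and unintegrated DNA. Use a host reference gene and allow for ploidy. At 13% positive, expect about 0.14 copies per cell. Much more suggests silent copies and a reason to try another promoter.

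Report the plateau percentage with the dose, temperature and day. If copy number agrees and you need more positives, increase the dose, spin the vector on at 800 g for an hour, or sort the cells.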